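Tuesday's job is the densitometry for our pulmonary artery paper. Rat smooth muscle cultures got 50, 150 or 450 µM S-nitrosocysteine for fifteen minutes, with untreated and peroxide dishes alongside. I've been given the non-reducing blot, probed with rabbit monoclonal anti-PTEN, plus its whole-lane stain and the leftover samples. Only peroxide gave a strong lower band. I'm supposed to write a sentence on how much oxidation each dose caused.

Before writing "very little," I need to check whether the upper band fades. This treatment can hide oxidized PTEN from a monoclonal, so lower/(lower + upper) may undercount even when peroxide works. I'll take R as upper band over whole-lane stain and report 100 × (1 − R_dose/R_untreated) as percent reduced PTEN lost.

The effect isn't established for every antibody, so the leftovers get split between vehicle, DTT and ascorbate, with both reductants at 20 mM. Rescue by DTT alone would point to a disulfide, provided my ascorbate works on an S-nitrosothiol standard.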